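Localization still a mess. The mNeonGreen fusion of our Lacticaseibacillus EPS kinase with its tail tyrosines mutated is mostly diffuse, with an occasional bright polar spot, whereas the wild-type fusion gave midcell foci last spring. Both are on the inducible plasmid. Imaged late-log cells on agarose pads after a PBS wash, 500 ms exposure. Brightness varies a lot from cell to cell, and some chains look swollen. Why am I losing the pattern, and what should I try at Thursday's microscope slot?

The likeliest cause is too much fusion protein. Uneven brightness, swollen chains and occasional bright polar spots all fit overexpression, with excess kinase saturating its membrane partner, filling the cytoplasm and sometimes aggregating. Less inducer for less time is the first fix.

The mutation could also really change localization, since the tail affects how these kinases assemble, but last spring's wild type can't settle that. The other suspect is cell state. Late-log cells have fewer active septa and acidified medium, and a PBS wash can disturb energy-dependent localization.

For Thursday, streak both fusions fresh and grow them side by side, with an empty-vector control for autofluorescence. Dilute overnight cultures to an OD600 of about 0.05. At about 0.2, induce with zero, a hundredth, a tenth and your usual dose, then image 60 to 90 minutes later, ideally below 0.6. Use 1.2% agarose pads made in defined medium, and rinse in that same warm medium, because MRS fluoresces strongly. Give the cells 15 to 20 minutes in air before mounting to help mNeonGreen mature, and prepare one sample the old way for comparison.

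Start with wild type at low induction. Focus in phase contrast to limit bleaching, keep settings identical between strains, and take a short z-stack. Score at least 100 normally shaped cells per condition, comparing dividing cells of similar brightness.

If midcell foci return in the dimmer mutant cells, it was dosage. If they return only in younger or unwashed-in-PBS samples, it was preparation. If wild type localizes and the mutant stays diffuse at matched brightness, the effect is probably real. Before attributing it to lost phosphorylation, compare a Walker A Lys-to-Ala fusion with its tail intact, since replacing the tyrosines may itself break contacts between subunits. If wild type fails too, check the stock, inducer and microscope before interpreting the mutant.

Freeze a pellet from each culture for an anti-mNeonGreen blot, since a cleaved tag also looks diffuse. If no dose gives even expression, move both fusions to the native locus, which also removes competition from any untagged kinase.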